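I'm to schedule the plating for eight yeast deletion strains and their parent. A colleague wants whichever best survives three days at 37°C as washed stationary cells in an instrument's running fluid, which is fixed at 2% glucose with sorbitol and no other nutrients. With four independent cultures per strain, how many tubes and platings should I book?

One heavy challenge, and a search for differences: that gives me pause, because a response pushed to its maximum can make unequal things look alike. Bees answer strong odours equally despite unequal learning, probably for that reason. Here killing tops out near 10 mM, and 2% can hide three logs of protection.

But that misleads only if I go on to call a gene dispensable, or infer something about gentler conditions. These cells have to live in the running fluid. A strain protected only at 10 mM would be no use to my colleague, so finding it couldn't change our choice.

I'll use 2% alone and book 36 tubes, each sampled at the start and at 72 hours. That makes 72 dilution series, and I'll rank strains by final over initial counts.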